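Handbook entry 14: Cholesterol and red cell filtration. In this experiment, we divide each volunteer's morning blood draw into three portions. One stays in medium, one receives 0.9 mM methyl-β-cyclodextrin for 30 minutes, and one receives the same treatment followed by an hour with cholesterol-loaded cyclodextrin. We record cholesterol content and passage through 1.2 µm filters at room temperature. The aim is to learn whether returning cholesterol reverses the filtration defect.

Image the live cells before calling them repleted. Content can recover fully while the cholesterol-enriched domains at the rim stay missing and filtration stays poor.

1. Process all three portions fresh, because cold storage removes domains.
2. Assay cholesterol in lipid extracts of washed cells to establish depletion and restoration without overshoot.
3. Prepare mCherry-D4, a non-lytic cholesterol probe, in medium with 1 mg/mL albumin. Spin at 20,000 g for 10 minutes to remove aggregates. Avoid filipin, which distorts cells at usable doses.
4. Label live cells in suspension with 0.55 µM probe for 25 minutes at 20 °C, then wash gently to remove free probe.
5. Attach cells to poly-L-lysine coverslips for four minutes, replace the medium, allow four minutes of spreading, and take confocal images immediately. Keep temperature and spreading constant, because both affect domains.
6. Stain another attached aliquot with 0.75 µM BODIPY-sphingomyelin for 15 minutes. This identifies the central domains, which can return without the rim ones.
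7. Count rim and central domains separately per visible face. Brightness is no substitute, because D4 can bind without domains. Confirm positions on unspread cells in uncoated chambers.
8. Accept repletion only if content, counts and rim fraction (rim domains divided by all domains) match untreated values. Set tolerances beforehand from untreated replicates, since no validated cutoff exists.

If only content and central domains return, report that. Poor filtration then neither excludes a role for cholesterol nor proves nonspecific damage. With normal haemolysis, volume and shape, such cells help separate amount from organization. Biconcavity, osmotic resistance and improved calcium cannot certify recovery.

The evidence is thin and covers one regimen at room temperature, so check each new regimen by imaging. Domains are fewer at 37 °C, the probe might influence their position, and their causal role in deformability is unproven.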